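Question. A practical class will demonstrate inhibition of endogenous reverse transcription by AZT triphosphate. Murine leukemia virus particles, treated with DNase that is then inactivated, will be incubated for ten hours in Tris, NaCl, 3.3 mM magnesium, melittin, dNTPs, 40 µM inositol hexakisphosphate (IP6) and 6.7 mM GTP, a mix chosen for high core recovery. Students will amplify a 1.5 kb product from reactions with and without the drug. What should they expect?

Model answer. Carried-over plasmid could put a band in every lane, but the DNase treatment addresses that worry.

More troubling is that the conditions were selected for keeping something present, when the demonstration needs it to be active. A structure can persist after losing the ability to do its job, so its abundance exaggerates its performance. Ageing mutant flies illustrate this: nerve branches on their flight muscles keep their length, or even grow, while losing synaptic proteins.

Core recovery is no better a guide than branch length. It suggests a strong drug-free band for the inhibitor to remove, but students should expect faint or absent bands in both lanes. With so little contrast, they might decide that the drug is ineffective or that their PCR has failed.

That prediction depends on a particular, unexplained property of this buffer system. Besides IP6 and dNTPs, efficient synthesis requires millimolar ribonucleotides, and the four are not interchangeable. All stabilize cores, but only ATP or CTP works alone. Neither UTP nor tenfold more IP6 would repair this mix. The instructor should replace GTP with 6.7 mM neutralized ATP or CTP and leave IP6 unchanged. A rehearsal should then show a clear drug-free band that weakens markedly with AZT triphosphate.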